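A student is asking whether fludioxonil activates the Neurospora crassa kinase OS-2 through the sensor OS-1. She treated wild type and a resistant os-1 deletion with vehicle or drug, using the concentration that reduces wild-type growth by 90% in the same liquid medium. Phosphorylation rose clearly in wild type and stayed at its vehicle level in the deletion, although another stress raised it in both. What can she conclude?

She should conclude that the response requires OS-1 at this concentration. A drug-induced signal consists of input through the sensor plus any input that goes around it, and deletion leaves only the latter. That second input can become substantial at doses far above those that inhibit growth, making an important sensor look dispensable. Here, however, dose divided by the 90% inhibitory concentration equals one. Wild type responds, while the mutant stays flat despite having a working kinase. The lost signal can therefore be assigned to the sensor, and the ordinary comparison stands without further doses.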